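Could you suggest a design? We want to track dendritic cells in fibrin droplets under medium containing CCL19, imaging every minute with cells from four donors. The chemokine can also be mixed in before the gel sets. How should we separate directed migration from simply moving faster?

The tempting control, equal chemokine in gel and medium, is itself a treatment. Whenever a reference produces some of the effect sought, subtracting it shrinks the answer. Geochemists meet this when they subtract fresh crushed rock's extractable material from weathered rock's: crushing probably makes the reference reactive, and the difference can turn negative.

Neutrophils in nominally uniform collagen droplets can drift outward, possibly because the gel adsorbs attractant and leaves a weak gradient. For fibrin this is only a suspicion, but it would make you underestimate chemotaxis.

Since equal additions don't guarantee a gradient-free control, give each donor four conditions: CCL19 in medium only, gel only, both and neither. Calculate chemotaxis as medium-only outward velocity minus that with neither. Gel-only droplets should give inward movement. Use "both" minus "neither" for speed, and report any drift in "both" separately.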